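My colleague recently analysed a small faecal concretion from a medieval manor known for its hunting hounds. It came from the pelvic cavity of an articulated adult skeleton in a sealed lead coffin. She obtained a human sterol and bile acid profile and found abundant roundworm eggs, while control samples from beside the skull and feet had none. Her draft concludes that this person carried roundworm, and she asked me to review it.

Her conclusion is sound. The question I considered was whether anything other than this person could have produced the material. That becomes a real concern with loose coprolites from floors or middens that dogs could reach. In those settings, even a convincing human lipid profile can accompany abundant dog DNA, and the host should be checked before any parasites are assigned to people.

Here the concretion lay where the bowel decayed, within an articulated body in a sealed coffin. The manor's hounds had no way to deposit it. The burial establishes the producer, and the lipids agree. The empty skull and foot controls also argue against eggs having entered from the surroundings.

I would therefore not ask her to spend material on host sequencing. She should report the sampling position, the egg measurements and photographs, the eggs per gram and the control results in the normal way. Microscopy is sufficient for identifying the roundworm eggs, and the draft can go forward with its interpretation unchanged.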